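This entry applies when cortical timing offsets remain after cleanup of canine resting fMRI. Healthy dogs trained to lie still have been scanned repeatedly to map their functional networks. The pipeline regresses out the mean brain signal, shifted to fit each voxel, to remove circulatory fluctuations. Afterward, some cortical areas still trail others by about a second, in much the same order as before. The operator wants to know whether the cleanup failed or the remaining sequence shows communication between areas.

Every fluctuation, whether brain-wide or confined to one network, reaches the BOLD image through the local vascular response. A slow-responding area is therefore late for all of them. Removing one shared time course leaves the others delayed, so the software may be working correctly. The offsets most likely owe more to response timing than to blood moving between areas, and they do not establish neural communication.

Confirm the cause with these steps.

1. Return to the data from before regression. Keep 0.01–0.1 Hz and interpolate to about 0.2-second spacing.
2. Using average gray matter as the reference, assign each voxel the τ that maximizes corr[voxel(t+τ), reference(t)], searching about ±6 seconds.
3. Mask out peak correlations under about 0.3, since spurious matches can suggest false pathways. Validate this limit with an autocorrelation-adjusted null for your recording duration.
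4. If the dogs tolerate it, activate visual cortex all at once with a wide-field reversing checkerboard, 6 seconds on and 24 off. Measure delays from the activated area's average. This is the most direct test.
5. Given plentiful resting data, apply spatial followed by temporal independent component analysis. Measure delays within each network from its own time course. Very small networks may have too narrow a range.
6. Center each map and correlate it with the global map across common voxels. Fisher-transform the coefficients and test across runs or dogs. Expect weaker agreement for single networks than for stimulation, and distrust composites whose offsets were fitted to the global map.

If the maps agree, no traveling trigger is required. Subtract the regional delay, approximated by the global lag map, before interpreting sequences. That correction is imperfect because the global signal may be partly neural.

Support comes from limited human data and varies between laboratories, so verify it in your dogs. Lag cannot by itself distinguish arrival from response. Draining veins add transport time, and arterial disease can lengthen both.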